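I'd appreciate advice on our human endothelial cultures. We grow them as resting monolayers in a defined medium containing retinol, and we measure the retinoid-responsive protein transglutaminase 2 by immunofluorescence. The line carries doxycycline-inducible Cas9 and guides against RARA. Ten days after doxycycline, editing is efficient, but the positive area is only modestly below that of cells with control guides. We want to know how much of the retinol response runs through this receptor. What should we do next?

Change the order so that the cells lose RARα before they meet retinol. Your medium was inducing the target while the receptor was intact. That expression may persist and make a dependent response look independent, even if you extend the culture.

First, check in unedited cells that retinoid-free medium lowers staining and that adding retinol restores it. Watch cell health, and look for retinoids in your supplements. This approach rests on limited mouse evidence, so let that pilot set your timings.

Next, keep both lines retinoid-free until staining is low. Merely reducing retinol may leave the gene on. Add doxycycline to both, and confirm that RARα protein has disappeared from the knockout. Then return retinol to half the wells of each line, giving the rest vehicle. Fix everything once the restored controls match cultures that never lost retinol.

Score bright and faint staining separately. For each line, take induction as retinol minus vehicle signal, and calculate dependence as 1 − (knockout induction / control induction). This tells you what switching the gene on requires. Keeping it on might work differently.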